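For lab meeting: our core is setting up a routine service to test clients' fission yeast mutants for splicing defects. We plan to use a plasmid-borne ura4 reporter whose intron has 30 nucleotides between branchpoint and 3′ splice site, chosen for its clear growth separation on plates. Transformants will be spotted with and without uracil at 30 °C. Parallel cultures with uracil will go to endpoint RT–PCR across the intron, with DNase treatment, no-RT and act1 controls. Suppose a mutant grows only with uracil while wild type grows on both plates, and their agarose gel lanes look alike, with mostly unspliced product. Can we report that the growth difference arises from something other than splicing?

Let's start with what each readout measures. Growth without uracil depends on whether the cell makes enough correctly spliced ura4 mRNA, whereas the gel shows the rough balance of two products after amplification. To exclude splicing, we need the gel to detect any loss of spliced message large enough to stop growth.

The controls settle some worries. DNase and the no-RT lanes address plasmid DNA posing as unspliced RNA, and act1 guards against a failed preparation or reverse transcription. Growth with uracil shows that the mutant is viable at 30 °C. None of these establishes sensitivity to a change in the minor, spliced band.

That band matters here because even wild type gives mostly unspliced product. This fits the design: fission yeast branchpoints usually lie roughly a dozen nucleotides from the 3′ splice site, so 30 is a demanding distance. Wild type is probably growing on a small supply of functional message, and the clear separation on plates may arise precisely because that supply is near the growth threshold.

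Suppose, for illustration, that wild type splices 10% of transcripts and the mutant 3%. That threefold loss could stop growth, yet the dominant band would move only from 90% to 97%. We would be relying on a difference between two faint bands, after an endpoint PCR whose plateau and template competition distort ratios. The lanes could easily look alike. Altered plasmid copy number, transcription or uracil metabolism could also explain the plates, but this gel doesn't favor them over splicing.

So we shouldn't report a cause other than splicing, because we would run a substantial risk of clearing true splicing mutants. We should report the cause as unresolved and replace the endpoint comparison with RT–qPCR across the exon–exon junction, normalized to total reporter RNA. An intronless ura4 version in the same vector would then test whether the growth defect needs the intron at all.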